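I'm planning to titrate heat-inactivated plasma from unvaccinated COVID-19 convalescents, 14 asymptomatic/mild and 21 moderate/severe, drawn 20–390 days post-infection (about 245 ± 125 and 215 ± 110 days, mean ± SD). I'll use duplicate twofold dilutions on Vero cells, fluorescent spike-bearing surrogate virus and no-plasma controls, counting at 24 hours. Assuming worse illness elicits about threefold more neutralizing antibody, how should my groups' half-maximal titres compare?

Your moderate/severe group should have a geometric mean half-maximal titre roughly three times that of the asymptomatic/mild group, or about one and a half twofold dilution steps higher. If the milder group centred on 1:100, for example, you would expect around 1:300 to 1:400 in the sicker group, with overlap between individuals.

The wide sampling window does raise the question of waning, but that would bias the comparison only to the extent that the groups differ in timing. Their means are just 30 days apart, with similar, heavily overlapping spreads. Most samples also come from many months after infection, when the early steep fall has given way to a slower decline. Taking a rough half-life of 100–200 days, a 30-day difference is worth about 1.1- to 1.25-fold in favour of the sicker group. That might nudge threefold to around 3.5-fold, but it could not create the difference. For timing alone to do that, titres would have to halve about every 19 days throughout those months.

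The range of sampling times will mainly add scatter within each group. With 14 and 21 people, a threefold difference has a good chance of being detected, although its confidence interval will be fairly broad. Fit each curve against the no-plasma controls, compare log-transformed titres, and report the geometric mean ratio. Including days since infection as a covariate should sharpen that estimate.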